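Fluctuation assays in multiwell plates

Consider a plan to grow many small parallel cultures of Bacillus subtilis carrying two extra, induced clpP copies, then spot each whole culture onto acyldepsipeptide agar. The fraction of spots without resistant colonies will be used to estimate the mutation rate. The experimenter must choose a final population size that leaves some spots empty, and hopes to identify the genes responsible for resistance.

Size the cultures as for the single-copy parent, starting around a million cells or fewer. Despite the extra copies, resistant colonies arise at roughly one per million cells, with only one copy mutated. Huge cultures chosen on the expectation of triple mutations would leave no empty spots.

Judge dosage by measuring ClpP with and without inducer and drug, since the drug makes the native copy dominate production. Mutations there give the highest resistance, while added-copy mutations give intermediate resistance. Sequence all three copies and their promoters before assigning either class to another gene.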